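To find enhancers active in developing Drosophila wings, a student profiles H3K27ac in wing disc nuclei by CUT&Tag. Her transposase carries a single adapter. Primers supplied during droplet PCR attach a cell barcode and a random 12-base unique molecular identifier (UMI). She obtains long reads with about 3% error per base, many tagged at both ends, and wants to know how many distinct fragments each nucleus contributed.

**Question 1. How often should a read's two UMIs agree?**

They should agree most of the time. The tempting answer, 4^(−12), assumes two separate priming events. Here a strand's adapters complement each other, so it probably folds back and extends its untagged 3′ end over its own barcode and UMI. This yields an ordinary fragment with one insert and two copies of a tag. Disagreeing UMIs result when another primer tags the second end. Something like 80% matching is a reasonable starting expectation, but the evidence is limited to mammalian cells on one platform. She should measure her own fraction, which may depend on cycling, primer concentration and fragment length.

**Question 2. How can she recognize copies in noisy reads?**

She extracts the two tags, reverse-complements one, and reconciles the cell barcodes, holding back irreconcilable reads as possible chimeras. Next she plots the edit distances between paired UMIs, expecting a main peak with a shoulder at the low end and a lesser mound around 7–8. Demanding identity would miss about half the true copies, since (1−0.03)^24 is about 0.48. She therefore shuffles UMIs among each cell's reads and draws a boundary in the valley that excludes nearly all shuffled pairs. Real matching should be far above this background, and the mound should resemble it. If hardly anything matches, she should recheck tag extraction and orientation.

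**Question 3. Which reads should she count?**

She should count matched, unmatched and single-barcode reads, since dropping the matched ones could sacrifice about half her data. Paired UMIs may correct each other only when matched. She confirms that matched reads have diverse UMIs and map once, unlike artifacts containing an insert followed by its reverse complement. She then merges duplicates by cell barcode and insertion coordinates. Before giving UMIs any role in counting, she tallies them among duplicates, because repeated priming can label one fragment several ways.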